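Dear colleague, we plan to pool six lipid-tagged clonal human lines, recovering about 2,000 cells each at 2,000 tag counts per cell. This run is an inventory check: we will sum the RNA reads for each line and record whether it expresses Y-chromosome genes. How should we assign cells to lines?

People usually fear missing genes in individual cells, but summing reads takes care of that. What caught my eye is that any second label can disqualify an observation, and small errors repeated over a large population produce many false rejections. Similarly, matching synaptic spots between daily brain images makes mere movement look like loss and gain. At your depth, HTODemux may well reject good singlets as doublets.

That hurts when the answer depends on cell yield or doublet frequency, and yours depends on neither. Discarding some cells of a clone doesn't change the chromosomes of the rest, and even losing half would leave about a thousand per line. Run HTODemux as usual, sum its singlets by line, and read off the Y-gene expression.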